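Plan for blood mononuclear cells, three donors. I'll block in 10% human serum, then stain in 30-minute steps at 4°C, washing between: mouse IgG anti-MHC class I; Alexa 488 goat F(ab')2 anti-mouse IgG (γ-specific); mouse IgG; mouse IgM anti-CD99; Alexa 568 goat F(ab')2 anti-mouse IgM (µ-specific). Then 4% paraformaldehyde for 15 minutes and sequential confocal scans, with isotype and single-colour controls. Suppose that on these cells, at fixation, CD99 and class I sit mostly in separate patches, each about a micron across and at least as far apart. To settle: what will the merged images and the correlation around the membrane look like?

Both primaries are mouse antibodies, so a secondary binding the wrong one could paint one protein in both colours. That would require recognition of shared light chains or the other heavy chain, but these secondaries are γ- and µ-specific. The anti-IgG is also washed out, and its free arms blocked with mouse IgG, before the IgM arrives. Any residual cross-binding should be too faint to matter.

Micron-wide patches are well above the roughly 250 nm lateral resolution. The merged images should therefore show distinct green class I and red CD99 patches around the rim, with occasional yellow where edges meet. Correlation along the membrane should be near zero or negative in all three donors.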